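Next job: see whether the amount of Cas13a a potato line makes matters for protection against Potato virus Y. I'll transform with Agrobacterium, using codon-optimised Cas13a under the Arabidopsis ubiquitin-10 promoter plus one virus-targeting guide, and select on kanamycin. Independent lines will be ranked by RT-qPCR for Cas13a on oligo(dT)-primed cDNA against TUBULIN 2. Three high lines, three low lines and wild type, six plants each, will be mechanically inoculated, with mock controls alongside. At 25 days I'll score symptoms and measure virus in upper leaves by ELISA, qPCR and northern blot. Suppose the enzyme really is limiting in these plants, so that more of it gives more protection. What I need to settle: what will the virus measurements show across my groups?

My first question is whether ranking by transcript will really sort the lines by enzyme. Translation and protein turnover can separate the two, but every line carries the same coding sequence and untranslated regions in the same background. Differences between lines should come mainly from insertion site, copy number and silencing, which show up in the messenger RNA and often span tenfold or more. To reverse the groups, the low lines would consistently need to make that much more protein per transcript. A rearranged insert could give one odd line, and close neighbours might swap ranks, but I wouldn't expect three well-separated high and low lines to be scrambled.

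I also wonder about the guide, since it shares the T-DNA and may rise and fall with Cas13a. If the guide were limiting, that would complicate the explanation. Here the enzyme is taken to be limiting, so extra guide in the high lines would, if anything, reinforce the same trend.

Finally, could the sampling hide a difference? By 25 days PVY should be well established in the upper leaves of susceptible potato. Weakly protected plants may have caught up with wild type, and ELISA can compress high titres unless the extracts are diluted. That could narrow the gap between low lines and wild type, but is unlikely to erase the advantage of lines that keep cleaving viral RNA efficiently.

I expect the most virus in inoculated wild type, intermediate amounts in the low lines, and the least in the high lines, possibly near the detection limit. Coat protein by ELISA and viral RNA by qPCR and northern blot should agree on that order, although qPCR may detect traces that the others miss. Symptoms should broadly follow, and mocks should be negative. Across lines, virus will fall as Cas13a expression rises.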